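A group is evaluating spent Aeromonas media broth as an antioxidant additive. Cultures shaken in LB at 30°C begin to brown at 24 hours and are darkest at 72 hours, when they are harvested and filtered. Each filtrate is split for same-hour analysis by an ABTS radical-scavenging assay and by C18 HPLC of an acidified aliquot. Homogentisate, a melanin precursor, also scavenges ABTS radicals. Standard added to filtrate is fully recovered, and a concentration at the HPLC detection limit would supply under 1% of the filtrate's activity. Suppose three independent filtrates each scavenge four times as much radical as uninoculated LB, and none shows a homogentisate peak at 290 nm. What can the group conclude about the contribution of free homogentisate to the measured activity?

The cultures are harvested after two days of browning, so any homogentisate they secreted has had ample time in aerated broth to oxidise and polymerise. Little free precursor at 72 hours would be chemically unsurprising. Still, I need to know whether it could be present in the scavenging assay yet lost on its way to the detector.

Filtration comes before the split, so anything retained on the membrane is missing from both measurements. After the split, homogentisate could keep oxidising, but the analyses happen within the same hour and acid slows that reaction. The HPLC aliquot should preserve it at least as well as the portion used for ABTS.

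Acidification could precipitate pigment and carry some monomer down with it, or convert some to its lactone. The compound might also elute poorly or be hidden by broth components at 290 nm. Full recovery of standard added to the filtrate argues against all of these, because dissolved native homogentisate should behave like the added molecule. Material bound into polymer might escape that control, but it would no longer be free homogentisate.

That leaves sensitivity, since an undetectable amount of a potent scavenger could still matter. Here the detection limit corresponds to under 1% of total activity. LB supplies a quarter of that total, so the ceiling is about 1.3% of the gain over uninoculated medium. A trace would have to be recycled many times to overturn this, and whatever supplied those electrons would be the real source of the scavenging capacity.

The group can conclude that free homogentisate contributes less than about 1% of the measured ABTS activity in these 72-hour filtrates, and that other constituents account for essentially all of it. With three independent preparations agreeing, I am confident in that reading and see no need for another control. Pigment derived from homogentisate is a plausible source of the activity, but these measurements do not identify it.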